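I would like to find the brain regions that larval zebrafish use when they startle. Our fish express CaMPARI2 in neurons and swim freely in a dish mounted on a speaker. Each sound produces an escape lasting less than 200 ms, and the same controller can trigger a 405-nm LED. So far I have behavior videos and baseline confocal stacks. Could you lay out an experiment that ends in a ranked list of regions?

Your map will come from CaMPARI2 molecules that turn permanently from green to red when violet light finds them in a calcium-bound, convertible state. Flashing right after the escape seems natural, but a pulse starting at 250 ms gives weaker, more variable labeling than one starting at 500-750 ms. Calcium buildup and a slow change in the indicator probably explain the lag, although that mechanism is unconfirmed.

1. Settle the delay first. Results differ between labs, so pilot onsets of 250, 500, 750 and 1,000 ms after the sound, with about ten fish each. Choose the one giving strong, consistent enrichment in regions you selected beforehand.
2. Unless the pilot says otherwise, start a 250-ms pulse 750 ms after each sound, long after the escape ends. For tighter timing with smaller fold changes, start a 125-ms pulse at 625 ms.
3. Measure the irradiance, aiming for about 1.1 W/cm². Accumulate about 100 pulses, totaling 12.5-25 s, because a few long exposures give noisier maps.
4. Leave about 45 s between sounds, and expect some habituation anyway.
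5. Give controls the same sounds and light, with each pulse ending just as the sound begins. This matches slow changes in behavioral state that light alone would miss. Larvae see the flash, so confirm that both groups escape equally often.
6. Image both colors, register the brains to an atlas, and calculate each region's red/green ratio, R. For every fish and region, report log2(R / median control R), and rank regions by these scores.
7. Check that known auditory and reticulospinal regions rank near the top. If they are weak and variable, revisit the delay before adding light. Confirm green expression in cells you care about, since pan-neuronal lines can miss Mauthner cells.

If the light disrupts the behavior, or responses are poorly locked to the sound, consider pERK or immediate early gene mapping.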